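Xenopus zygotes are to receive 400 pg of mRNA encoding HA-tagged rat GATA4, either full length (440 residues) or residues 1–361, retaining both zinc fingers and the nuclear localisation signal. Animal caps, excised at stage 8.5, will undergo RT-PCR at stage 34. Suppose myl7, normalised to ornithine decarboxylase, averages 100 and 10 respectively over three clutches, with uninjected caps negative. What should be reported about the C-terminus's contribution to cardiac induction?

Negative uninjected caps indicate that myl7 expression depends on the injected GATA4, so the comparison turns on whether both messages supply comparable amounts of working protein. At equal mass, the shorter message provides at most about 20% more molecules, which is small and favours the truncation. Retaining the zinc fingers and localisation signal makes failed DNA binding or nuclear entry unlikely.

Protein abundance matters more, because a deletion can alter stability. A proportional response would require a tenfold shortfall to explain the result, although a few-fold shortfall could suffice near an induction threshold. Nothing about this truncation particularly predicts such a loss, but RT-PCR cannot exclude it. An anti-HA blot of sibling caps around gastrulation, when the injected protein is acting, would address it better than one at stage 34.

The report should state that deleting residues 362–440 reduces myl7 induction by about 90% at 400 pg of mRNA. The C-terminus is therefore needed for efficient induction of this cardiac marker in animal caps, although some activity survives without it. Reduced activity per molecule is the likeliest explanation, but should be stated as a finding only if HA levels prove comparable.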